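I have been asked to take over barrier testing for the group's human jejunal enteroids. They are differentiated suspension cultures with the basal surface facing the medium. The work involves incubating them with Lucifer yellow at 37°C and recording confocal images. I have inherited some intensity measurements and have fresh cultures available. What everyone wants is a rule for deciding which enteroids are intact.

Most people would start by failing every bright lumen. That could reject my healthiest enteroids, because apical transport, probably by BCRP, can concentrate this dye behind sealed junctions.

My rule should be that intact enteroids load, hold and release. I'll preload at 100 µM for about 30 minutes, then watch whether lumen/bath intensity keeps its post-loading value for 90 minutes with calcium present. Excess EDTA should bring it down toward one within half an hour. Reports from different groups conflict, so I'll check that my untreated cultures behave this way.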